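## A missing band does not prove acid blindness

A bacterial mutant that forms no band minutes after a bolus of acid can still flee an acid point source within seconds, as *Helicobacter pylori* lacking the chemoreceptor TlpB does. Calling a knockout acid-blind from a missing band is unsafe.

Single knockouts can also hide redundancy. In *H. pylori*, every single chemoreceptor knockout flees acid, but losing both TlpA and TlpD abolishes escape.

## Film the first seconds

One workable method uses a microinjector:

1. Place 270 µl of motile culture (OD600 0.3, Brucella broth with 10% fetal bovine serum, about pH 6.7) inside a grease ring on a glass-bottom dish at 37°C.
2. Load a microinjection needle with 100 mM HCl and apply 30 hPa as a starting pressure (about 0.37 picoliters per minute through a Femtotip II).
3. Film under phase contrast at 30 frames per second, from 4–10 seconds before insertion to 10–30 seconds after.
4. Count swimming tracks in six-frame blocks, normalized to pre-insertion counts, in three to five movies per strain. Expect responders to mostly clear the field in about 10 seconds.

Compare wild type, nonchemotactic ΔcheW, and single and double knockouts. To exclude a general steering defect, deliver 50 mM HCl with 5 mM urea, an attractant, in urea-depleted medium. Wild type stops short of the tip, whereas acid-blind cells that retain the urea receptor TlpB approach with no clear zone.

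## Why the assays disagree

A likely explanation is that the bolus overwhelms the buffer and acidifies the whole chamber before scoring. Alternatively, bands may depend on slower adaptation, gradient shape or another TlpB signal. Early filming identifies receptors needed for immediate escape whichever is right.

## Limits and default

TlpB-independent escape holds across several strains near pH 6.7. The redundancy is established in strain PMSS1 and does not extend to base attraction, which requires TlpD. Brief filming could miss roles specific to low background pH or long exposure.

For another species or medium, use the same approach without assuming the same receptors. Film mutant and wild type side by side in your conditions, and call the mutant defective in escape only if it keeps swimming near the tip while wild type flees.

By default, assign acid-escape receptors by filming the first seconds at a tiny sustained source, testing combined knockouts alongside single ones.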